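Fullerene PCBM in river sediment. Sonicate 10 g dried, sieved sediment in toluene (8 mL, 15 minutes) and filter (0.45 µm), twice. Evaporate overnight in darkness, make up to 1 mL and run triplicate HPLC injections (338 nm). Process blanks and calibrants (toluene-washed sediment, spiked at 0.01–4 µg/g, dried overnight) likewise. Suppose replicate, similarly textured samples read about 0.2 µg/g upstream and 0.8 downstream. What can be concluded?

With 10 g of sediment concentrated into 1 mL, the two readings correspond to about 2 and 8 µg/mL at full recovery. Both are comfortable concentrations for UV detection of a fullerene, and the lower is twenty times the bottom calibrant.

Two short sonications in so little toluene will leave some PCBM behind, which might seem to undermine the figures. However, the calibrants are spiked into sediment and go through the same extraction, filtration and evaporation, so those losses are already built into the calibration slope. PCBM aged in a riverbed may be held more tightly than an overnight spike on washed sediment, but that would make both sites read low. For recovery alone to create the difference, it would have to be four times better downstream. That is unlikely for similarly textured sediments from one river, dried and extracted identically in a good fullerene solvent. Agreement among the replicate samples also argues against a single contaminated patch, whereas the triplicate injections show only instrument precision.

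Given clean blanks and a resolved peak matching the PCBM standard, the readings can be taken as a real difference. The downstream sediment contains about four times as much extractable PCBM, roughly 0.8 against 0.2 µg/g, which is consistent with an input between the two sites.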